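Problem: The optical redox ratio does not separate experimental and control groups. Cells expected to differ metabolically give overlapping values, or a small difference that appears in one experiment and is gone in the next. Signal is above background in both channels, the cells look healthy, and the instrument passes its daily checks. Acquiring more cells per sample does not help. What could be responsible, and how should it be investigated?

The likeliest cause is variation in culture conditions that masks the difference. More cells cannot help when the variation lies between dishes or days.

First, test the assay by imaging control cells before and after rotenone plus antimycin A (1 µM each), and separately FCCP (titrated around 1 µM). FAD/(NAD(P)H + FAD) should fall with the inhibitors and rise with FCCP. Then consider these causes:

- If the drugs work but baselines wander, suspect handling. Match confluence, passage, activation state, glucose, temperature and pH, and give fresh medium one to two hours before imaging. Interleave groups and compare within each day, across at least three independent experiments.
- If baselines are steady but groups overlap, the ratio may miss the phenotype. Inspect each channel, since parallel changes cancel, and challenge the cells with galactose in place of glucose to expose respiratory defects. Unlike acute inhibition, a lasting defect need not lower the ratio and can even raise it. This varies between systems, so check both groups with oligomycin, with and without glucose. NAD(P)H should rise in respiring cells and barely move in deficient ones.
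- If the drugs barely work, suspect contaminating fluorescence from medium, reporters or lipofuscin. Check cell-free and unlabeled controls, verify the filters, and exclude bright granules.
- If distributions are broad or bimodal, averaging may hide the effect. Analyze single cells and mask out nuclei.

Should the groups still overlap, try NAD(P)H lifetime imaging or measure oxygen consumption and lactate output. Cells can run very different fluxes at the same redox balance, so an unchanged ratio may be the correct result.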